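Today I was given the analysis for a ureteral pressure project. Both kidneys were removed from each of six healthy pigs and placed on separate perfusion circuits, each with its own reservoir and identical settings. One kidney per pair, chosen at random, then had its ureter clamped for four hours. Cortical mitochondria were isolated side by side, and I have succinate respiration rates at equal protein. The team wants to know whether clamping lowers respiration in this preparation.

Is the partner kidney a fair control? I would doubt it in an animal that had lived with one blocked ureter for 14 days. There, the other kidney takes on extra filtration and receives the injured animal's circulating signals, and its mitochondria can be impaired too. Similar values might then mean that both kidneys were affected, and I would need sham-operated animals to estimate the effect.

These kidneys, though, were separated before any clamp went on, and they share no perfusate. Clamping one cannot change the other's workload or send it a signal. Removal and perfusion affect both, but that is the background I want to subtract.

So the usual paired analysis is right. I will calculate clamped minus unclamped respiration for each pig, plot the six differences, and report their mean with a 95% confidence interval, using the t distribution with five degrees of freedom. No additional animals are needed. I will describe the result as the effect of four hours of clamping in isolated perfused kidneys.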